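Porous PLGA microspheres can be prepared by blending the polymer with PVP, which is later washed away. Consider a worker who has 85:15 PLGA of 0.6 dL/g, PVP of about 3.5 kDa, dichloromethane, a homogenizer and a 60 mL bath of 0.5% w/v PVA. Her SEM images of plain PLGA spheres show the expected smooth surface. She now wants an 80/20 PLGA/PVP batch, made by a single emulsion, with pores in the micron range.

The first quantity to fix is the ratio of oil phase to water, because pore size passes through a sharp maximum. Expect submicron pores near 1% v/v, micron-scale pores at 2–2.5%, and little porosity at 3% or more. Choosing the volume so that all the dichloromethane can dissolve in the bath undershoots, since saturation comes at only about 1–1.5%. One untested explanation is that fast hardening traps PVP in tiny domains, while slow hardening lets it escape.

1. Calculate the oil volume as 0.02 times the bath volume, here 1.2 mL.
2. Make up that volume with 192 mg of PLGA and 48 mg of PVP, giving 200 g/L.
3. Inject it into the bath and homogenize at 10,000–13,000 rpm for one minute.
4. Evaporate overnight at room temperature, freeze-dry, and wash out the PVP.
5. Size the pores on several spheres by SEM, and verify leaching by FTIR.

These ratios have a narrow evidence base. Whenever pores come out fine, or the polymer grade, concentration, mixing or evaporation changes, compare 1.5%, 2%, 2.5% and 3% before adjusting anything else.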